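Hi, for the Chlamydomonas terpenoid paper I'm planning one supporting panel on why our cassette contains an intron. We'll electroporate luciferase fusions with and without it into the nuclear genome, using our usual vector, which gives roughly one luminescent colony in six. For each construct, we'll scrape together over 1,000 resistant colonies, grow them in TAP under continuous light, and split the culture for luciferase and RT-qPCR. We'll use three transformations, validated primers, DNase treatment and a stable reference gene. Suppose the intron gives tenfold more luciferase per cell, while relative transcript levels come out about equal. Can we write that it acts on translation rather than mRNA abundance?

Dividing luciferase by transcript level measures translation only if the protein is equally stable and the qPCR counts intact messages. Correct splicing gives identical proteins, which settles stability. Pooling over 1,000 colonies from each of three transformations averages position effects, while DNase and a stable reference cover the usual qPCR artefacts.

The remaining issue is that about five colonies in six are dark. If they are transcriptionally silent, they dilute both measurements equally and do no harm. However, DNA electroporated into Chlamydomonas often integrates truncated or rearranged. Fragments can be transcribed from their own or neighbouring promoters, in either direction, and a short amplicon counts these RNAs even though they encode no active enzyme. Primer validation cannot exclude this, and replication reproduces it.

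Suppose the intron raises functional mRNA from one unit to ten, over a constant background of twenty units of defective RNA. The totals are 21 and 30, a difference of half a PCR cycle, although abundance explains the entire luciferase gain. This requires each dark clone to make about four times as much RNA as a luminescent intronless clone. That background is hypothetical, but it is plausible when intronless expression is very weak, although results vary between labs on whether pooled qPCR actually misses such differences. Since introns commonly raise transcript abundance in this alga, it is a serious alternative.

Equal qPCR signals from these pools would therefore leave a real risk of mistaking an mRNA effect for a translational one. The panel should say that the intron increases luciferase output tenfold, which fully justifies the cassette design, and leave the mechanism unassigned.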